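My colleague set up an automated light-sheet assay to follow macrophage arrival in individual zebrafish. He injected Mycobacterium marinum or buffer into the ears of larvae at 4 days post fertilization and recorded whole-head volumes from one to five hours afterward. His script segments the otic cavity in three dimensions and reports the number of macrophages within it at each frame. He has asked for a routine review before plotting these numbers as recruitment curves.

The mask needs an outer shell. At four days, macrophages enter the vesicle less readily and cluster around it, so even perfect cavity segmentation understates arrival. Using pilot wild types, dilate the mask to the distance where macrophage density in infected fish falls to that in buffer controls, then freeze that setting. Export cavity and shell counts, and plot their sum minus the mean buffer sum at each time. Because the evidence is qualitative, check the enlarged mask against the movies. To keep the original mask, inject at three days.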